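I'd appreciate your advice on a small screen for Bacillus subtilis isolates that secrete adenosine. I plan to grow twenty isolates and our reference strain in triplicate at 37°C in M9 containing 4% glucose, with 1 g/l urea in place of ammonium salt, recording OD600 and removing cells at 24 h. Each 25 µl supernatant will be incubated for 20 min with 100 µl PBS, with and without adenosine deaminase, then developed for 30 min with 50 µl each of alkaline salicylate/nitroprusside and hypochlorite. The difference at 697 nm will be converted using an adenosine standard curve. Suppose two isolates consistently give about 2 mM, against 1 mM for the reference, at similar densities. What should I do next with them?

Over 24 hours, a cell in this medium takes up urea, hydrolyses it internally and uses the ammonia for growth. With glucose in excess, it also releases acetate, acetoin and other overflow products. Exported adenosine can be taken up or degraded while cells remain, but after their removal it should be stable through ordinary cold waits. The assay therefore sees the net amount accumulated at harvest.

The adenosine molecule next meets the deaminase, accompanied by those metabolites. Could they slow its conversion or alter the colour? The broth is diluted fivefold in PBS, which moderates its acidity, and ninefold by the strongly alkaline colour step. The usual overflow products are not potent deaminase inhibitors, and enzyme in excess tolerates partial slowing. To create the whole difference, the reference broth would have to lose half its signal relative to both isolates, consistently, despite the same medium and similar growth. A modest shared bias is plausible, but such selective suppression is unlikely.

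The released ammonia then joins any ammonium that leaked from the cells. That background appears in both wells and subtracts out, as does any contribution from residual urea, which adenosine deaminase does not hydrolyse. A high background would matter if it pushed raw absorbances beyond the linear range, but this would be visible in the existing readings and would tend to compress differences.

The two isolates are therefore best regarded as real hits, secreting about twice as much adenosine as the reference. They should be restreaked, frozen as stocks and confirmed as B. subtilis, then grown beside the reference in shake flasks with sampling at about 12, 24, 36 and 48 hours. HPLC on promptly filtered samples will establish exact titres and show any loss to inosine or hypoxanthine. The isolate with the better sustained yield can then enter medium optimisation.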